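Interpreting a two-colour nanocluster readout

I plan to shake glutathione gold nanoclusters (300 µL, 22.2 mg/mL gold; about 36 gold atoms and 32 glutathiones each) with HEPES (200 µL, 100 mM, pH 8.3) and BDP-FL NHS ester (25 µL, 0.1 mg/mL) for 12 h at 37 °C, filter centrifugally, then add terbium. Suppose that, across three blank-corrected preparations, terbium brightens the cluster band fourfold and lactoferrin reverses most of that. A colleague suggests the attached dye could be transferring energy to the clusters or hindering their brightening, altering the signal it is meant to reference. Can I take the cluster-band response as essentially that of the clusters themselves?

Tagged and untagged clusters differ by the dye, so its abundance sets the scale of the concern. The preparation contains 6.66 mg of gold, or about 34 µmol, corresponding to 0.94 µmol of clusters. The 2.5 µg of dye ester, at about 390 g/mol, supplies 6.4 nmol. Even complete coupling labels only one cluster in 150, or one glutathione in about 4,700, and hydrolysis will lower this further.

Hindrance of brightening would require the dye to occupy or shield a substantial share of the terbium-binding ligands. More than 99% of clusters carry no dye, and the ester reacts with amines, leaving the carboxylates available. That effect should be negligible.

Energy transfer deserves a separate estimate because it could increase on aggregation and so would not cancel in a before-and-after comparison. However, the dye can only donate energy that it absorbs. Even if it absorbs roughly ten times as strongly as a cluster, complete transfer would add only about 7% to cluster excitation. Producing fourfold brightening this way would require the dye to absorb several times more than all the clusters together. Transfer could matter more to the dye's own intensity, which can be checked in the same spectra before treating it as a constant reference.

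The cluster-band response can therefore be taken as essentially that of the clusters themselves. The fourfold rise reflects terbium-induced brightening, and lactoferrin largely reverses it, with at most a small contribution from the dye.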